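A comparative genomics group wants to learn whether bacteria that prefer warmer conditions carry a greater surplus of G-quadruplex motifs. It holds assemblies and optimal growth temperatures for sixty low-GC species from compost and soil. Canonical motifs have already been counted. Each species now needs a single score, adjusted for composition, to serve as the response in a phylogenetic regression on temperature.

The slope inherits any systematic error in the scores, so begin with how counts arise.

Let f(g) be the chance motif yield per kilobase of a strand with guanine fraction g. Across n kilobases, the expected count is approximately n × mean[f(g)]. Genome-wide shuffling instead gives n × f(mean[g]). Because motifs need four guanine runs, f curves sharply upward, and the first quantity exceeds the second whenever composition is patchy.

A genome-wide log score therefore contains an unwanted term of roughly log2(mean[f(g)]/f(mean[g])). If patchiness varies with temperature, that term alone can create a trend.

To remove it, hold each kilobase's composition fixed. Shuffle non-overlapping 1-kb windows with dinucleotides preserved, concatenate them in order, and count both strands as for the real genome. Average about 1,000 replicates to obtain E, then regress log2((observed + 0.5)/(E + 0.5)) on temperature.

No window width is known to be ideal, so refit using 200 bp, recognizing that this can absorb true signal. A persistent slope would still not establish selection.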